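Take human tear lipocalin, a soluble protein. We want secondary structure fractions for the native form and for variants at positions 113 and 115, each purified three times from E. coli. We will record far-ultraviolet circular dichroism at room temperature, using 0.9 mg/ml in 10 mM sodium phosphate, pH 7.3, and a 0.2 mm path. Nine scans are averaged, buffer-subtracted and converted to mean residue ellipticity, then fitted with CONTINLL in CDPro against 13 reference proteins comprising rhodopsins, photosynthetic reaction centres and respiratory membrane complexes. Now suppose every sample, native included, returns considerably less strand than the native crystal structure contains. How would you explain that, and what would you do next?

Since the native protein shows the same deficit, I'd look at what all the samples share. CONTINLL describes your spectrum as a weighted combination of reference spectra and derives the fractions from their structures. Your references are predominantly helical membrane proteins, whereas tear lipocalin is a soluble, eight-stranded beta barrel. With so little comparable sheet to draw on, the fit can substantially underestimate strand, even while reproducing the curve tolerably.

A concentration or path length error could also shift every result, and a 0.2 mm cell deserves checking, but your buffer and loading are well suited to far-ultraviolet work and nothing points to a large scaling error. Shared misfolding after bacterial expression is possible too, although enough to remove much of the strand should visibly move the minimum from around 215 nm towards 200 nm.

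The likeliest explanation is the unsuitable reference set. Refit the existing spectra with a soluble set rich in beta proteins, such as SP43 or SDP48, and compare CONTINLL with CDSSTR and SELCON3. I expect strand to rise towards the crystal value. Overlay the native and variant spectra directly to judge the mutations, and investigate concentration, disulfide formation and ligand binding only if the deficit survives refitting.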